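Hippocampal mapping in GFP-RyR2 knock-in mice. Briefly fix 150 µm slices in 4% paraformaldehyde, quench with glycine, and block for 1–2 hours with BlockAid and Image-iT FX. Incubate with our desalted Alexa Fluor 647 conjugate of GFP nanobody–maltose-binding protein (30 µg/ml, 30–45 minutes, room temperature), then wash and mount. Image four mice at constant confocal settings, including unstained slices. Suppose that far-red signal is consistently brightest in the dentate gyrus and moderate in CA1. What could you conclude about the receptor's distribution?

Your unstained slices cover autofluorescence, including any caused by fixation, but they cannot show whether the conjugate sticks to something besides GFP. Alexa Fluor 647 is negatively charged, residual reactive dye could attach to tissue, and maltose-binding protein can bind glycogen-like sugars. To create your pattern, however, this binding would have to rival a high-affinity nanobody and favour the dentate gyrus. Desalting removes most free dye, glycine quenches leftover aldehydes, Image-iT FX suppresses charge-driven binding, and BlockAid reduces protein adsorption. Brain glycogen also falls quickly during dissection and should give a largely astrocytic pattern. Some background is likely, but it is a poor explanation for a result that matches the known strong expression of RyR2 in dentate granule cells.

I also considered access, because you use no detergent and the incubation is short. A fusion of roughly 55 kDa will enter cut cells and those made leaky by fixation, but it may not reach the middle of a 150 µm slice. This should mainly produce fading with depth. Both regions share the same cut surface and treatment, so it is unlikely to reverse a clear regional difference if you compare them at matched, shallow depths. Tight packing of granule cells can add to the brightness, which means that your measurement describes signal per tissue volume.

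You can reasonably conclude that tagged RyR2 is present in both regions and is more abundant in the dentate gyrus than in CA1. Keep that as a relative ranking, since it does not give receptor numbers per neuron or channel activity. As this is a new conjugate, a stained wild-type slice and a comparison with GFP's own fluorescence would document its specificity, and I would expect both to support your reading.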